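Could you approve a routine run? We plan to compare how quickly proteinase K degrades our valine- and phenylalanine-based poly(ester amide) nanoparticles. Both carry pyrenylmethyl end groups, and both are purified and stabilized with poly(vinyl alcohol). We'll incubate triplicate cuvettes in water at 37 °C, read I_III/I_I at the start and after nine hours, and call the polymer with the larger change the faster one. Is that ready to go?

Erratic spectra are the usual concern with these dispersions, but your stabilizer takes care of that.

What stops me is that the size of a change at one moment is standing in for speed. That works only if the signal keeps moving one way. When it climbs and then slips back, a fast sample can be on its way down while a slow one is at its height, and the slow one wins.

Your particles can do just this, possibly because the fragments aggregate. At nine hours, the valine polymer should be long past its maximum and the phenylalanine polymer close to its own. You could easily report the order backwards.

Expect intact particles to read about 0.61, much like pyrene in water. Degradation raises that to 0.67–0.69, after which it can settle near 0.65. So replace the endpoint with a time course. Using about 6.5 µg/mL particles and 167 µg/mL enzyme, excite at 339 nm and calculate I(387)/I(376). Read every few minutes at first, then regularly until the curves level off, and subtract each cuvette's intact value. Run enzyme-free controls alongside. Rank the polymers by how soon they peak, allowing roughly an hour for valine and 9.5 hours for phenylalanine, and book enough time to see the slower one turn over.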